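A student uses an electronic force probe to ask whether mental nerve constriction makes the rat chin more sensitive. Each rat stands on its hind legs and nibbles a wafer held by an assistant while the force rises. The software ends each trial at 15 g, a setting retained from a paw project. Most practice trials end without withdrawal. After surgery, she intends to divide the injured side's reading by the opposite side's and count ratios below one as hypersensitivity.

The rats are eating during measurement, and chin thresholds in that state average about 16–32 g with filaments, above her cutoff.

Question 1: What should she change first?

She should allow forces up to at least 40 g, within her ethical approval, and collect three fresh baselines. Those figures may not transfer exactly to an electronic tip, so she must confirm that withdrawals fall inside the range.

Question 2: Should she stop offering the wafer?

No, because feeding exposes the chin and stops rats investigating the probe. She should train continuous eating for about 12 days, remove the food after any snatch, and count only flinches or fast withdrawals. Fasting and rewards must stay constant.

Question 3: Would a ratio of 0.5 establish hypersensitivity?

It would not. The uninjured threshold can roughly double within three weeks, giving that ratio with no change on the injured side. Evidence for this drift is thin, so she should check each side against its own baseline and shams. Hypersensitivity requires a fall on the injured side.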